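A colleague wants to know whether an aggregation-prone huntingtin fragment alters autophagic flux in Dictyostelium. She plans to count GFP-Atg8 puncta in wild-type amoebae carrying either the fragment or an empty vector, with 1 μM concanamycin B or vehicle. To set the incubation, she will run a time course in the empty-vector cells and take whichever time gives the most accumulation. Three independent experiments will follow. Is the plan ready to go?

The vehicle controls and repeats are sound, but the rule for choosing the time needs changing. Empty-vector cells cannot reveal whether their whole drug response depends on autophagy. In Dictyostelium with this reporter, the roughly two hours that 1 μM concanamycin B needs to clearly block flux also mildly changes puncta in the atg1 knockout, a strain unable to form autophagosomes. That response is not canonical flux, although it has not been established that it distorts comparisons in wild-type cells.

She should add a GFP-Atg8 atg1 knockout to her time course. For each strain and time, she should subtract the vehicle count from the inhibitor count, in independent repeats. A high raw count in the knockout is beside the point. What matters is whether its drug-induced change is appreciable next to the effect she wants to interpret.

Her starting point should be 1.5 hours of concanamycin B, or one hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration. I would approve the huntingtin comparison at an exposure that gives measurable accumulation while the knockout barely responds.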